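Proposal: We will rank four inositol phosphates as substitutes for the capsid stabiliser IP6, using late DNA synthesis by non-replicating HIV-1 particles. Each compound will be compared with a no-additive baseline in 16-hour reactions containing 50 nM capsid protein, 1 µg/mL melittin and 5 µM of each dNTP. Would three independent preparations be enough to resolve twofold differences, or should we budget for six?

Review: Replication depends on the assay's range, and yours assumes that the outcome fails when one helper is left out. If a different mechanism sustains it, every comparison shrinks. Nerves lacking two lidocaine-sensitive channels, for instance, still release their signalling peptide at a high drug dose, because another pathway takes over.

At your melittin dose, incompletely removed membrane may stabilise the cores. The baseline would be high, and good and poor substitutes would look alike, however many preparations you used.

Although evidence is limited, late DNA can form without IP6 below about 2.5 µg/mL at this input, so active synthesis does not validate the dose. Please add a melittin titration from 1 to 20 µg/mL, with and without 40 µM IP6 and including no-dNTP controls. Take 10 µg/mL as the starting choice, and settle on a dose where fold stimulation is high and has levelled off, with strong supplemented yield. Calculate the number of replicates from the variability at that dose.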